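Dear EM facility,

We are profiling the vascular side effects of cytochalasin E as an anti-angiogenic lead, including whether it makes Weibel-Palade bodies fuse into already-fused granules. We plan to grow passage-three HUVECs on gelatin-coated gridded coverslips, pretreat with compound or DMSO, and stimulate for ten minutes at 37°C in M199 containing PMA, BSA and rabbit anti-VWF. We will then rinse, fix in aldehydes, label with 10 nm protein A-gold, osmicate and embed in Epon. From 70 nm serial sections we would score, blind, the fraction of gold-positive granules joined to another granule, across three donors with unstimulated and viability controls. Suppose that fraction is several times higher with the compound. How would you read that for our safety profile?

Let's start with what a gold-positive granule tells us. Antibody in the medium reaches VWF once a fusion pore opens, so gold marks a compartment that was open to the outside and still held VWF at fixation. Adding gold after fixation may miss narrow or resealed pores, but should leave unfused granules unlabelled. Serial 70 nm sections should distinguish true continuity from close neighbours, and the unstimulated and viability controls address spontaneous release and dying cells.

Is the antibody only a label, though? It is present throughout the ten minutes in which granules are emptying, and it can cross-link a huge multimeric cargo at the fusion pore. Meanwhile, cytochalasin E disables the actomyosin ring that helps squeeze that cargo out after PMA stimulation. The label and the compound therefore both act on VWF release.

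Does having antibody in both arms cancel this? Only if its effect is the same in each. With DMSO, the ring may expel VWF despite the antibody. With compound alone, VWF may leave slowly but still escape. With both, the granule could stay plugged, which might stall membrane recovery and let neighbours fuse into it. The fraction could then rise severalfold even if the compound alone did nothing to it, and a normal-looking DMSO arm would give no warning. Slow emptying alone need not mean more joining, and our design never tests it alone.

We would not enter this result as a side effect of the compound. We would cross compound and DMSO with and without antibody during stimulation, labelling external VWF in all four arms after fixation, without permeabilisation. Only an increase in the antibody-free comparison would count towards the safety profile.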